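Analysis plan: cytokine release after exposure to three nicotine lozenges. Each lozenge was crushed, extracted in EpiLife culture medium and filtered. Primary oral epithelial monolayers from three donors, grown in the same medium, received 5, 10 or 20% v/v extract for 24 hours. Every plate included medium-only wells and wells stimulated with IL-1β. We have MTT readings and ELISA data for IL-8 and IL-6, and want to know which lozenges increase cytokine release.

The extracts were made in the medium that the cells already grow in. Raising the dose therefore adds lozenge constituents without adding a foreign vehicle, and the medium-only wells are the correct reference.

Extraction in artificial saliva would have needed more preparation. Even a protein-free recipe at 5–20% can raise IL-8 in these monolayers by up to roughly 15-fold while viability remains normal. Because that background varies with recipe, cytokine and model, one would choose the exposure conditions from a titration of blank saliva. These cells received no saliva, so we will proceed with the ordinary comparison.

1. We will fit each ELISA standard curve, accept readings within its quantifiable range and multiply by the dilution factor. Samples above that range will be diluted and assayed again.
2. We will confirm that IL-1β produced a clear response on each culture plate, so that a negative lozenge result can be interpreted.
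3. We will express background-corrected MTT readings as a percentage of the medium control. Doses that substantially reduce viability will be flagged, because cell damage complicates the interpretation of cytokine release.
4. We will average replicate wells and calculate, for each cytokine, fold change = concentration with extract / concentration with medium alone, using the same donor and plate.
5. We will analyze log fold changes by lozenge and dose, with donor as a blocking factor, and adjust for multiple comparisons. Replicate wells will not count as independent donors.
6. We will report absolute concentrations, fold changes with confidence intervals, and viability, showing each donor separately.

A dose-related increase that is consistent across donors at noncytotoxic doses will be attributed to the lozenge extract. No additional vehicle experiment is needed to support that reading.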